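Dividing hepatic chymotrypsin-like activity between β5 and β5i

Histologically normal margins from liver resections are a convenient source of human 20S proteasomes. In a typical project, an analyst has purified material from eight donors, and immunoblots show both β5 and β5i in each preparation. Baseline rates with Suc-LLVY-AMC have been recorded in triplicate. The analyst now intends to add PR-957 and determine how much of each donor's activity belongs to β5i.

In healthy liver, roughly a third to a half of proteasomes are intermediates, either single (β1–β2–β5i) or double (β1i–β2–β5i). The single intermediate takes more PR-957 to inhibit than the double intermediate or immunoproteasome, so it must govern the dose. The lowest concentration that silences immunoproteasome can leave some β5i working, and this remainder is easily mislabelled as constitutive β5. Simply adding a large excess creates the reverse error, because β5 itself becomes inhibited.

1. Assemble standard proteasome, immunoproteasome and both intermediates. The essential reference is the single intermediate, which can be isolated from standard-proteasome cells that strongly overexpress β5i. Establish by immunoblot or mass spectrometry that no β5 remains.
2. Expose the references and donor preparations to a series running from about 10 nM to 10 µM. Keep enzyme concentration and pre-incubation identical.
3. Convert each Suc-LLVY-AMC rate to inhibition, I = 1 − treated rate/vehicle rate.
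4. Find the concentration at which the single intermediate is fully blocked and standard proteasome is spared. A starting point is 1 µM for 30 minutes at 37°C, but your curves take precedence. Where there is no clean window, take the widest separation between those two curves.
5. Assuming additive activities, compute f = (I_donor − I_standard)/(I_reference − I_standard) twice. Immunoproteasome supplies the lower estimate and the single intermediate supplies the upper.
6. Remove β5i from an aliquot by immunodepletion. A fall in resistant activity, relative to mock depletion, indicates that some β5i escaped inhibition.

If the single intermediate cannot be obtained, work at the highest concentration that spares standard proteasome and present the result as a lower bound. Until the depletion is done, describe resistant activity as possibly arising from both standard and single intermediate particles.

This procedure is inferred from limited work on engineered cells and has not been validated in tissue, so verify the sensitivity difference in your own titration. Report the result as a share of peptidase activity, which need not equal a share of particles.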